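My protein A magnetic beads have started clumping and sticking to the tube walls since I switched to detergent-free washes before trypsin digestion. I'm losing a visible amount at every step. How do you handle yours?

This is common without detergent, because the beads cling to plastic and each other. I'd shorten the detergent-free stage:

1. Use low-bind tubes and tips throughout.
2. Keep detergent in the main washes, then finish with two or three quick rinses in 50 mM ammonium bicarbonate.
3. Move to a fresh tube in the first rinse, leaving detergent and adsorbed protein behind.
4. Flick rather than pipette, pulse-spin, and allow two minutes on the magnet. Never let the beads dry.
5. Add trypsin directly to that tube, rinsing the walls down, and digest with shaking.

If they still stick, ask your MS facility about adding 0.01% dodecyl maltoside to the rinses. Otherwise, keep detergent throughout, elute in SDS, and clean up by SP3 or S-Trap before digestion.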